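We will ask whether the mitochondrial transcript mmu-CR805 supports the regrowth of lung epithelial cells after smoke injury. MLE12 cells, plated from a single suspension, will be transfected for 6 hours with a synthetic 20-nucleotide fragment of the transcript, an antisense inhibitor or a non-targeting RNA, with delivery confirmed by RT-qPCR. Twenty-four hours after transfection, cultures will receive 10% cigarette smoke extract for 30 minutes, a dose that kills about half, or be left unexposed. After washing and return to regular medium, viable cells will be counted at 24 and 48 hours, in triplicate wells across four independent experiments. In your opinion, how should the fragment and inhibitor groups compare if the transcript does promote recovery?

The groups could differ in cell number before smoke is applied, because the RNAs have a day in which to affect growth or survival. However, all start from one suspension and receive the same transfection procedure, so reagent toxicity is shared. Any sequence-specific head start also appears in the matching unexposed wells and largely cancels in the exposed-to-unexposed ratio. Cancellation would fail if density differed enough to change the smoke dose per cell, or if unexposed wells became confluent. A large density gap is unlikely after one day and would be evident in those controls.

Better initial survival could also resemble better regrowth. The two counts address this, since the fold increase from 24 to 48 hours is largely independent of how many cells survived the exposure.

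If the transcript promotes recovery and the fragment carries its activity, viable counts after smoke should rank fragment highest, non-targeting RNA intermediate and inhibitor lowest, with the gaps widening by 48 hours. The ranking should persist after normalization to each group's unexposed wells and appear in the 24-to-48-hour growth. The effects need not be symmetrical, since abundant endogenous transcript could limit the fragment's benefit. The design can support this comparison as planned.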